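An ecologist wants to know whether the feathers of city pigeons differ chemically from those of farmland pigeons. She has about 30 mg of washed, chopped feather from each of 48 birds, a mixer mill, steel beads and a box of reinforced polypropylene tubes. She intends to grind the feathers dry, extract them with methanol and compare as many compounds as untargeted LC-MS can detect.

**Question 1. Should she add methanol to the tubes in which she ground the feathers?**

No. She should first move the dry powder into clean tubes. Steel beads scratch plastic, even reinforced plastic, and methanol draws contaminants from the damaged wall. These raise the background and can suppress feather signals. Filtering against blanks deletes false peaks but cannot recover suppressed ones. Powder left behind matters less, because she can weigh what she actually extracts.

**Question 2. How does she get from feathers to comparable numbers?**

She rinses the grinding tubes three times with methanol, washes the beads three times each with water and isopropanol, and dries everything. She vacuum-dries the feathers to constant mass, then grinds them dry with three beads, starting at about 30 seconds.

Next, she tips the powder into a clean, tared tube and weighs it, leaving the beads behind and neither scraping nor rinsing the old tube. She adds 1 mL of methanol, sonicates in an ice bath for an hour and centrifuges until clear. In another clean tube, she vacuum-evaporates a fixed volume of supernatant at room temperature. She redissolves it in 100 µL of 1:1 acetonitrile and water and loads a glass insert.

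Blanks undergo everything, including grinding and a mock transfer. She drops features below three times their blank intensity and divides the rest by transferred powder mass.

**Question 3. What should she check?**

Evidence for the transfer is limited, and its extension from hair to feathers is an inference. She should compare feature counts and total signal between blanks extracted in milled tubes and transferred blanks. Since empty tubes may wear differently and debris can follow the powder, she should also search feather spectra for polymer series. Finally, she should find the shortest grind at which filtered feature counts plateau, and use pooled extract to select the injection volume giving the most features with little saturation.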